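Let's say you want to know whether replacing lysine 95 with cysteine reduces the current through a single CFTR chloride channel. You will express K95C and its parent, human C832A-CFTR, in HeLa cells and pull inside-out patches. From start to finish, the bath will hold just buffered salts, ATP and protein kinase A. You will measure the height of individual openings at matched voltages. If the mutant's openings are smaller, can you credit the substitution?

Each step in your trace is chloride flowing through one open channel, under whatever solution you supply. Supply a cysteine reagent, and C832A-CFTR in HeLa patches responds by itself: total current climbs two- to threefold with MTSET and falls sharply and irreversibly with 50 µM MTSES. Results depend on the lab, so people using those reagents should test their own parent first.

Now look at our bath. It contains nothing that labels cysteines, so that background response never arises. Compare the step heights as usual, and attribute a reproducible reduction to the substitution.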